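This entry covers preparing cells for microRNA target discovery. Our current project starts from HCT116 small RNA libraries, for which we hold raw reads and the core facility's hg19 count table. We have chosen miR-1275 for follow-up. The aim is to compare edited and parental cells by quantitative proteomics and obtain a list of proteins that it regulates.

The usual approach is to delete the annotated hairpin and accept the genotype as proof of loss. That assumes a single source, yet hg19 lacks most ribosomal DNA (rDNA), and miR-1275 matches an rDNA spacer promoter transcript as well as chromosome 6. An unchanged proteome could simply mean that the RNA is still there.

1. Search a telomere-to-telomere assembly with the mature sequence, because hairpin flanks can hide other matches. Record every hit as a candidate.
2. Realign with multimappers retained and rDNA filters disabled, since defaults can discard the evidence. Quantify against one complete rDNA unit (about 45 kilobases), the annotated locus and housekeeping controls. Remember that this unit pools signal from many copies.
3. Inspect strand-specific PRO-cap for starts and PRO-seq for nascent 3′ ends. Seek boundaries that fit the RNA and reads extending past the shared sequence, because those reads distinguish loci.
4. For any candidate inside the transcribed spacer, use NET-seq prepared with α-amanitin and rRNA depletion, because ribosomal precursor transcription swamps run-on data. Look for reproducible peaks about 50 nucleotides wide with predicted hairpins.
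5. Confirm the boundaries in a second cell type to guard against artefacts.
6. Estimate the surviving fraction as mature output from other sources divided by total mature output. Copy number cannot supply this, since many repeats are silent and their number varies between people.
7. Measure mature RNA in every sequence-confirmed clone alongside parental cells. This step matters most, because transcribed repeats need not supply mature RNA, and the annotated deletion can eliminate the miR-1275 signal. Define background with a synthetic RNA pool lacking the target. Do not substitute Dicer or Microprocessor depletion, which rDNA-matching RNAs can survive.

The rDNA origin of mature miR-1275 is disputed, with mixed results between labs. Check it in our cells through step 7, and submit clones for proteomics only once loss is shown.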